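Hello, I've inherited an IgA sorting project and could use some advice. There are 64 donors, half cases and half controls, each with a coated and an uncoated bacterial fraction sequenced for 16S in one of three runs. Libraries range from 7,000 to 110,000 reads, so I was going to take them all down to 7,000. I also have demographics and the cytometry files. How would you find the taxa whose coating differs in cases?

With that range, a donor's two libraries could differ more than tenfold, and the gap can leave a trace in the scores even at 7,000 reads apiece. I would build the analysis around that possibility.

Start by saving rel_depth = log2(coated reads / uncoated reads) from the original totals. See how it varies with case status, run, sorted cell numbers and percentage coated, as it might partly reflect biology. Should cases and controls occupy separate ranges, you will need more sequencing to interpret their difference.

Now subsample, discard sparse taxa within runs, and score the rest as −(log pos − log neg) / (log pos + log neg), using coated and uncoated proportions plus a pseudocount.

We know too little to predict how imbalance will shift your scores. Find out with a Euclidean PERMANOVA containing rel_depth and run, followed by status, permuted within runs.

Your main analysis is score ~ status + rel_depth + run + age + sex for each taxon, with FDR control and bootstrap intervals. Finally, refit without rel_depth and show both versions. Be skeptical of anything that appears only in the unadjusted one.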